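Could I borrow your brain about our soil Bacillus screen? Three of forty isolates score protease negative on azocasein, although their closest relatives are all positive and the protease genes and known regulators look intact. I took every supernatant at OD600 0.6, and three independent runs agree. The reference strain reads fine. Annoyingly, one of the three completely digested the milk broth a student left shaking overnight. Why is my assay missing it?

You're probably harvesting too early. Bacillus secretes most of its protease as it enters stationary phase, which the overnight milk culture reached and your OD600 0.6 cultures probably didn't. Your reference may simply start sooner.

The medium could also matter, since glucose and plentiful amino acids can repress production. Grow all three and the reference in both your usual broth and milk broth, then assay supernatants at OD600 0.6 and at 8, 24 and 48 hours, with uninoculated blanks. Late activity in both means you should harvest later, while activity only in milk means changing medium.

Streak the student's culture too, in case a contaminant did the digesting. If a pure isolate clears milk but its supernatant stays negative, test whole culture for cell-bound activity and lengthen the azocasein incubation.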